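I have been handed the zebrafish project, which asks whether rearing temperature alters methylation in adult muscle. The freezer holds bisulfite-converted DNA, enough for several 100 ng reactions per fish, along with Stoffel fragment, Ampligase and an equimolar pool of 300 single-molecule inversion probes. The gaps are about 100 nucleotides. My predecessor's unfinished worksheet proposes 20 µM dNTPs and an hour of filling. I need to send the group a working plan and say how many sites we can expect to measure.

The 20 µM stands out, given these enzymes and converted DNA. It makes sense by polymerase Km, but good circles compete with empty and chimeric ones, and generous dNTPs can cost me inserts. I will start at 5–50 nM and fill for 16 hours at 50 °C.

Is that enough nucleotide? About 65,000 genome copies × 300 targets × 100 bases comes to roughly 3 fmol. Even 5 nM in 25 µL gives me 125 fmol, so it is.

Support for this is slim, labs get mixed results, and fish DNA may behave differently. I will check the entire pool at 5, 50 and 500 nM, at both 50 and 53 °C. I must sequence those libraries, because empty circles would flatter a concentration reading. Of the conditions with high insert fractions, I will take the one covering the most sites, then deduplicate by identifier and confirm methylation independently.

I will tell the group to expect perhaps 150 usable sites from this unbalanced pool. If they need all 300, we should consider multiplex amplicons.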